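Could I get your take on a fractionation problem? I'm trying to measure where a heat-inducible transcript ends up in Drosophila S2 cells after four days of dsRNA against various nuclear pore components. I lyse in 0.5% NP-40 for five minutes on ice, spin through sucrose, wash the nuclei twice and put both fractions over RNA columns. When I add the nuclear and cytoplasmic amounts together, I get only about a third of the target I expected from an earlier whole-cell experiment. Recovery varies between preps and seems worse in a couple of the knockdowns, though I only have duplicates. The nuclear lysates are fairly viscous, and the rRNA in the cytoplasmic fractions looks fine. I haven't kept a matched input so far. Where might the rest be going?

It's probably being lost on the nuclear column. In order of likelihood:

1. Viscous DNA is clogging the column and trapping RNA, which matters more if knockdowns retain the transcript. Use TRIzol, shear through a needle, heat at 55°C for ten minutes, then extract and DNase-treat.
2. Fragile knockdown nuclei are leaking into the sucrose and washes. Try 0.1 to 0.2% NP-40 and one wash.
3. Nothing is missing, because induction differed from the earlier experiment or retained RNA decayed in the cells.

Next time, keep 10% as input, save the cushion and washes, and spike each lysed sample equally before extraction. Compare cell equivalents in triplicate. Poor spike recovery implicates extraction, target in the washes indicates leakage, and low input means less transcript. If recovery stays erratic, use single-molecule FISH.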